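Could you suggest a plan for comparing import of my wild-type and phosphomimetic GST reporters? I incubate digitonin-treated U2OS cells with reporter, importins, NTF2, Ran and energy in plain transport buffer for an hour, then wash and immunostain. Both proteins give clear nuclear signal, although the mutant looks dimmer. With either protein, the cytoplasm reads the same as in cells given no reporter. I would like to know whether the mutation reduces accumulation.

Keep your present buffer and compare background-subtracted nuclear intensities at identical imaging settings, using at least 30 cells per condition in each independent repeat. Adding 0.01% Triton X-100 helps when cargo adheres to cytoplasmic remnants and survives washing, which makes import look weak. Your cytoplasm matches the no-reporter blank for both proteins, so there is nothing for a blocker to remove. Run the usual controls without receptors and without energy, and confirm dextran exclusion. If those behave and the inputs match, consistently dimmer mutant nuclei indicate reduced accumulation.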